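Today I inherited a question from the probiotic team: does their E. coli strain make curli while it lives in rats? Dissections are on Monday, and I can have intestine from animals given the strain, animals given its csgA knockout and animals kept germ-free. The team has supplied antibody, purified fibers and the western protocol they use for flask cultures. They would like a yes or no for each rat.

Their protocol has just one formic acid step, and that could give me a false no. Curli in intestinal tissue can come through one treatment still polymerized and sit in the well. Debris might protect it, though that explanation is unproven. I need three complete rounds, so I will reserve the acid-compatible lyophilizer for a little over three days.

1. I will take cecum, often the stronger source, along with colon, save samples for bacterial counts and powder the rest under liquid nitrogen.
2. I will boil 50 mg for 10 minutes in 500 µL of SDS sample buffer, spin for 5 minutes at 25,000 × g and wash the pellet in 500 µL of water twice.
3. In the hood, I will break up the pellet in 500 µL of 90% formic acid. The entire suspension goes to −80°C for 1 hour and then onto the lyophilizer for 24 hours.
4. I will do step 3 a second and a third time with new acid. This is the part I must not shorten.
5. The residue gets 50 µL of 1× SDS sample buffer and 2 minutes at 25,000 × g. I will load 20 µL of unboiled supernatant straight away on a 5% stacking, 12% resolving gel, next to acid-treated purified fibers.
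6. I will transfer with the stack and wells intact, probe for CsgA and look for the 15–17 kDa monomer and its dimer.

Any sample that lights up only in the well gets more rounds before I score it. A good standard cannot vouch for the tissue, since purified fibers may fall apart more readily. Knockout and germ-free samples, handled identically, will tell me whether bands and well signal are specific.

The evidence is thin and concerns Salmonella in mice, so I cannot assume three rounds are sufficient for E. coli in rats. I will give matched aliquots zero, one and three rounds and watch for signal leaving the well and appearing as bands. Remaining blanks will go down as "not detected," with counts attached, because sparse colonization could fall below detection.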